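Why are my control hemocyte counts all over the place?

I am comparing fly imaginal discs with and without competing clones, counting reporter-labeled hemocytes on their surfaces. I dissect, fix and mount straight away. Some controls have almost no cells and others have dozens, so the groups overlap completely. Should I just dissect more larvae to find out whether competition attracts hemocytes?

**Best answer:** Titrate your washes first. Loose hemocytes stick to any disc, while recruited ones appear to grip harder. Start with three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20. Controls should lose more cells, and that unequal retention is your signal. Rough washing strips both groups.

Results vary between labs, so check controls and a known recruiting genotype after zero to five washes. Choose a point where controls are consistently low and the recruiting discs keep cells. Apply it unchanged to fresh samples, and report wash-resistant hemocytes per disc.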